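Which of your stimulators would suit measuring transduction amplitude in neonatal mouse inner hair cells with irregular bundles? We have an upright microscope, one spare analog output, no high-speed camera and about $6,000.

Choose a piezo-driven fluid jet. It deflects irregular bundles without having to fit them, whereas a stiff probe contacts stereocilia unevenly and can underestimate amplitude. A probe is better mainly for fast activation and adaptation kinetics.

One analog output is enough, and you don't need a high-speed camera to measure maximal current. Place a roughly 10 µm tip about 10 µm from the bundle and cautiously increase a 50 Hz sine until the current plateaus. Bundles with extra or thickened rows can split before saturating, so for those, keep the drive moderate and try an excitatory step between two identical bursts. A larger second response suggests the sine alone missed current. An ordinary camera can check for splitting and measure displacement during longer steps.

I can't confirm models or prices, so request a quote covering the head, driver, holder and resting pressure control. Check whether you need another manipulator, which could break your budget. If so, a used manipulator and a homemade piezo-disc jet should fit within $6,000.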